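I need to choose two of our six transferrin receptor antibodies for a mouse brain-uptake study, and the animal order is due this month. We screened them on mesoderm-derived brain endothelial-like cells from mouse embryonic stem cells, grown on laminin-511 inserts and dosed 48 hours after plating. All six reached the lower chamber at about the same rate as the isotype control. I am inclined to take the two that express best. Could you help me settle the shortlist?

Hold the shortlist until you have screened on a mature barrier. Two days suits many human iPSC models, whereas your cells go on sealing for about a week. Antibody slipping through open junctions can swamp receptor-mediated transport, so matching the isotype tells you little yet. Allow about ten days from the next plating, plus analysis.

1. Replace laminin-511 with 80 µg/mL collagen IV and 20 µg/mL fibronectin on 12-well PET inserts with 1 µm pores. This should roughly double the final resistance.
2. Strain the cells and add 1 × 10⁶ per cm² on day 0. Use mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. Give the bottom compartment a 1:1 mix of endothelial and astrocyte-conditioned media, plus bFGF, retinoic acid and 1.4 µM hydrocortisone. Include 10 µM Y-27632 at seeding.
4. Replace the media every day and never drop the retinoic acid. Log the electrical resistance as (sample − blank) × area. A weak day-3 value is no reason to abandon the plate.
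5. Reserve day 7 or 8 for dosing, adjusting within days 5–10 to catch the plateau. Exclude any insert below 300 Ω·cm².
6. Run all six antibodies alongside the isotype and cell-free filters. In spare wells, check that sodium fluorescein permeability is on the order of 2 × 10⁻⁵ cm/min.
7. Obtain Papp by dividing the receiver accumulation rate by membrane area and donor concentration. Remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank.
8. Advance the two antibodies whose Pe most consistently exceeds the isotype's across differentiations. If none does, this assay gives no grounds for preferring any.

These conditions come from one laboratory's line. If yours is different, first follow resistance over time, with laminin-211 as a second coating. The cells have some epithelial character, so your mouse study remains the deciding test.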